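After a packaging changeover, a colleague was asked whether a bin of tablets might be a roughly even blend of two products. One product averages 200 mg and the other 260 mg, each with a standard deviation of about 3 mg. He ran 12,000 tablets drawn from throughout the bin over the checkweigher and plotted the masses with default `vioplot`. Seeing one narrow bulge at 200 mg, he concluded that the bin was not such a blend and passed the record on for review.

His reading is sound. A single violin bulge is misleading when two groups lie so close together that smoothing fills the shallow valley between them. With default `vioplot`, that can happen at around two and a half within-group standard deviations, even in a very large sample. A question about groups that close would call for a dip test and a different density plot.

These products differ by 60 mg and each has a spread of about 3 mg, which puts them 60/3 = 20 standard deviations apart. An even blend would place thousands of tablets near 260 mg, and the figure would stretch up to a second bulge there. Smoothing could not turn that into one narrow shape at 200 mg.

The ordinary plot therefore answers the question, and no further test of modality is needed. The record can be approved with the figure, the name of the plotting function and his conclusion that the bin is not a roughly even blend of the two products.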